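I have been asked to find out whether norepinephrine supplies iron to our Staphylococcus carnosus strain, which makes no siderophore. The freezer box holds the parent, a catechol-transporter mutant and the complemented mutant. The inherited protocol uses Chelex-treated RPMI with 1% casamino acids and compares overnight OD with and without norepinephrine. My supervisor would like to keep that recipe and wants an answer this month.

My comparison needs the untreated wells to lack an iron carrier, and I can't assume they do. Casamino acids can bring in catechol-like compounds, and Chelex removes metals without necessarily removing those. The parent could then grow unaided, hiding any benefit of norepinephrine, while the mutant would merely look sick.

The active compound is unidentified, so I'll test our bottle by growth. I'll inoculate washed parent and mutant into RPMI with and without casamino acids, each with and without 20 µM FeCl₃. A supplement-dependent parent advantage that both iron and complementation erase would point to a carrier.

Plain RPMI would be my preference. If we keep the recipe, I'll reserve one lot and titrate heat-inactivated horse serum, starting around 0.05–0.2%, until the parent stops growing alone but recovers with a known usable catechol. Both strains must still grow with excess iron.

Then I'll test 50–200 µM norepinephrine and subtract each strain's blank-corrected untreated OD from its treated OD. I'll credit the transporter if that gain shrinks in the mutant and returns with complementation.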